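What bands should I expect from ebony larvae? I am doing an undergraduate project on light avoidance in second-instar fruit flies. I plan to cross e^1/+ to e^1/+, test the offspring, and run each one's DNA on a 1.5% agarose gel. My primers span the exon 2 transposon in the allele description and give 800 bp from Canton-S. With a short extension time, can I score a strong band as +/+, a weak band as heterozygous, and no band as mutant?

You may well get 800 bp from all of them. Despite the description, e^1 homozygotes can amplify across that position at about wild-type size. A third primer in the transposon would not remove that band, so you still could not separate homozygotes from carriers. Brightness is also a poor guide to genotype.

Not every lab sees the same thing, so run a few dark homozygous adults now. If they give 800 bp, abandon this assay. That would not mean the allele is functional or lacks an insertion elsewhere.

The easier route is e^11, which carries a deletion of roughly 500 bp. Compare overlapping amplicons from mutant and normal adults, sequence the shortened one, and design primers beyond both ends of the deletion. If Canton-S gives 850 bp, mutants give about 350 bp and carriers give both. Outcross for about six generations, make sure known carrier larvae show both bands, and look for about 1:2:1 in your cross.

Don't judge the stock by RT-qPCR. Its mRNA can be high even though Ebony protein is undetectable.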